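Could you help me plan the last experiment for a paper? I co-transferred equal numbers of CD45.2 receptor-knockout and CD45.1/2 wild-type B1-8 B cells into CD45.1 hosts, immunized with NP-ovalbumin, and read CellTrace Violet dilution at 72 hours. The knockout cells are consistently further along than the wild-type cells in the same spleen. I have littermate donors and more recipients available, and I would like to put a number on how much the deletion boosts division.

First find out which population moved. If the knockout cells capture more T cell help, their partners may divide less, and you would see this pattern even if knockout division had barely risen.

1. Set up knockout:reference and wild-type-littermate:reference transfers on the same day. Use one CD45.1/2 reference preparation and CD45.2 test cells throughout, with identical ratios, doses and immunization. Split recipients about equally, because the decisive comparisons are between mice and are noisier than paired ones.

2. Record the highly divided fraction within each donor population, plus absolute numbers if possible. Ratios and shares of total donor cells cannot tell you which side changed.

3. Plot all four populations. Call their means M for knockout, Rm for its partner, W for littermate and Rw for its partner.

4. Estimate M − W, the knockout's change under competition, and Rm − Rw, its neighbors' change. These two answer your question. Also estimate the corrected gap, (M − Rm) − (W − Rw). Give confidence intervals for all three, with mice as replicates and experiments as blocks. The corrected gap equals the first contrast minus the second, so it still includes any wild-type slowdown.

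5. Check that W and Rw are similar and that any reference shift recurs. Call the reference stable only if the interval for Rm − Rw excludes a meaningful share of the gap. The B cell evidence I am drawing on concerns one receptor, so your shift could differ in size or direction.

6. To probe further, raise the knockout fraction and see whether the shift grows. Transfer each genotype alone to learn whether the phenotype needs wild-type competitors.

The number you want is M − W, reported alongside Rm − Rw. The corrected gap is enough only for a claim about relative fitness. Until you have the control mixes, write that knockout cells divided more than competing wild-type cells, without claiming intrinsic enhancement.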